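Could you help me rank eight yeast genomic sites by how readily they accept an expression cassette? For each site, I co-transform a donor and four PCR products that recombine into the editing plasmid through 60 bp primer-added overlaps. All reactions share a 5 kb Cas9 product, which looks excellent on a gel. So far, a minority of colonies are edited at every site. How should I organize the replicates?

Before replicating, verify that shared product. Gels miss incomplete overlaps, and the resulting Cas9-free colonies would cloud your ranking.

Re-amplify every purified, diluted fragment using 20-base primers at its extreme ends, never the tailed ones, which repair the defect. Include water and assembled-plasmid controls. If only the plasmid amplifies, remake that fragment from original template with another polymerase, accepting lower fidelity, and retest.

Then compare edited fractions across independent transformations using one passing batch. This remedy has limited evidence behind it, so also check plasmid junctions in unedited colonies.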